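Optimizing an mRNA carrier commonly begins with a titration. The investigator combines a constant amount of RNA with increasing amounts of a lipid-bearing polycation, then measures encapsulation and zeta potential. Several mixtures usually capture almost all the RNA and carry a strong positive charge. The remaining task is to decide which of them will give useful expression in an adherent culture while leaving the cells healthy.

Polymer has two jobs in such a mixture: it binds RNA, and it keeps the resulting particles apart. The second can require considerably more material. A low ratio may consequently form micron-sized aggregates even with a zeta potential above +40 mV. These probably settle onto the cells, so the mixture containing the least polymer can transfect most strongly and also kill the most cells.

Particle size must therefore be known before viability is predicted. Prepare roughly two, four and eight times the ratio at which binding plateaus, and measure diameters after the full complexation time, ideally also in medium. An acceptable polydispersity index is no substitute for the diameter itself.

Where aggregates appear, mix the same quantities at about pH 5.4 and test them beside buffer-only and polymer-only controls. Smaller particles and healthier cells at an unchanged polymer dose implicate aggregation, although pH may act in other ways.

Choose among dispersed, tolerated mixtures by functional outcome, trying a higher ratio before acidic mixing. The evidence is limited and excess polymer can itself be toxic, so establish thresholds for each carrier.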